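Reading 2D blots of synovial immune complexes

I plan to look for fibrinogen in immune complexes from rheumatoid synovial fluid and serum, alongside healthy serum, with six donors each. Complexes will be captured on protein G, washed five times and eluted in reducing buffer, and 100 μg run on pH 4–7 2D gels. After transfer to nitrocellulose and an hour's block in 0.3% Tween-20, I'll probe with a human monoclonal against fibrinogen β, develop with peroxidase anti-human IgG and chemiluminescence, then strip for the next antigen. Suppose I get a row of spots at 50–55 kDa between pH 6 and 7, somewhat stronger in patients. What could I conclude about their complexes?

Let's imagine we report fibrinogen in these complexes and turn out to be wrong, even though the transfer was clean and healthy serum was weaker. Working backwards, we reach the secondary antibody, which recognises any human IgG, whether we added it as a probe or ran it on the gel.

How much IgG did we run? Protein G captures free IgG as well as complexes, so it probably makes up most of our 100 μg. Reduction releases heavy chains at about 50–55 kDa, and their varied charges spread them into a row from roughly pH 6 upwards. That is our pattern, in just the region where we'd look for fibrinogen β. We would have tens of micrograms of heavy chain against probably nanograms of antigen, so even weak recognition of denatured IgG would dominate. Washing and Tween blocking won't prevent this specific binding.

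Does the patient comparison rescue us? It doesn't, because modest differences in IgG recovery, charge distribution or transfer could produce the stronger signal. Stripping also leaves the heavy chains in place, ready to impersonate the next antigen.

So we can conclude nothing about fibrinogen from this row, which is most likely IgG heavy chain. We should develop a fresh duplicate blot with secondary alone, expecting the same spots. Then we can use a directly labelled or biotinylated monoclonal, or a rabbit anti-fibrinogen with a secondary adsorbed against human IgG, and confirm any remaining spots by mass spectrometry.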